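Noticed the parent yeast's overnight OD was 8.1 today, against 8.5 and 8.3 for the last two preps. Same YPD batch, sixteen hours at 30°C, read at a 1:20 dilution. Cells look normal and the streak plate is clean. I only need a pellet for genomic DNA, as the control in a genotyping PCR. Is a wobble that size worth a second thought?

No, that's fine. At 1:20, your readings were 0.405, 0.425 and 0.415, so the whole spread is 0.02 on the instrument, or about 5%. Pipetting or a little settling before sampling easily covers that.

The exact density doesn't matter for a genotyping control anyway. Spin down the usual volume and carry on with the DNA prep.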